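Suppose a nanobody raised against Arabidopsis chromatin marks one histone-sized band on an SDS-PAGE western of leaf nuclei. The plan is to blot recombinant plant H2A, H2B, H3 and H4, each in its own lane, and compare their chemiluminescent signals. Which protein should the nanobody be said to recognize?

Band position reflects migration through the gel. Signal reflects binding afterward, on the membrane. Nothing in that sequence guarantees a one-chain epitope, so separate lanes could omit a necessary partner. Indeed, the nanobody chromatibody reproducibly binds H2A–H2B in ELISA, but neither histone alone. It also blots the pair only, though that observation is qualitative and may not carry over to other nanobodies. Therefore, load matched amounts of plant dimer and single histones beside the leaf extract. If only the dimer reacts, confirm by ELISA and by overlay, incubating each blotted histone with its soluble partner before probing, and only then assign the target.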